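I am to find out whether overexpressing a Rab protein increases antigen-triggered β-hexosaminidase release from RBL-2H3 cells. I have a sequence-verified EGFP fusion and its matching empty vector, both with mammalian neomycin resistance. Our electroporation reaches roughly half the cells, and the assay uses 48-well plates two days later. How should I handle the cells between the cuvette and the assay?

The obvious worry is that the pulse itself alters secretion, but the empty-vector cells will get the same pulse.

What bothers me more is that I would be changing some cells and measuring all of them. Whatever a procedure misses stays in the sample, where it is easily mistaken for something the procedure tested. Anatomists meet this when small tracer injections miss the earliest-born cortical neurons: assigning every unlabelled cell to the other projection class can reverse the apparent birth order.

My mistake would be to count every cell in the well as an overexpresser. Half will release ordinary amounts of enzyme into the same supernatant, so any enhancement will look about half its real size. I could write off a working Rab.

Can I get rid of those cells in time? I associate G418 with stable lines and a week's wait, but in RBL-2H3 a single day can bring the positive fraction close to 90%. That rests on one laboratory's experience, so I'll confirm it by flow cytometry, with and without drug.

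I'll prepare double my usual cell number and let them recover for 24 hours in complete medium. Both constructs then get 0.6 mg/ml G418 for 24 hours. At 48 hours I'll wash off the dead cells, replate equal viable numbers and sensitize with IgE. I'll also carry the known enhancer Munc13-4 through the same selection, and trust a negative only if that control works.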